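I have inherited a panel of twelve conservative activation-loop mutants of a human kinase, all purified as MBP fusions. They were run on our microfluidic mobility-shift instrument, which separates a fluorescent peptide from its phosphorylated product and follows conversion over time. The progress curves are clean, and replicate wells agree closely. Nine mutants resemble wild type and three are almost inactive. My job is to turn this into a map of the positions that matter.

Each rate belongs to a whole fusion protein, and the partner's contribution need not cancel when I divide by wild type. A mutant that looks healthy with MBP can lose nearly everything with GST, while wild type stays active. More wells or another instrument would simply describe the same fusions again.

My effort should therefore go into recloning before I extend the panel. I need the mutants, wild type and a kinase-dead control made side by side with each partner, plus aliquots with the partner cleaved and removed. I'll match molar concentrations, take initial slopes and compute (mutant − dead) / (wild type − dead) separately for every format. The chip follows only the peptide, so autophosphorylation needs its own assay.

Positions get a firm label only where formats agree. Disagreement beyond the scatter between independent preparations gets marked as construct-dependent, with checks of aggregation, stability and loop phosphorylation to follow. There is too little evidence to predict whether any of my twelve will change. For now, the map is provisional and its heading will specify MBP.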